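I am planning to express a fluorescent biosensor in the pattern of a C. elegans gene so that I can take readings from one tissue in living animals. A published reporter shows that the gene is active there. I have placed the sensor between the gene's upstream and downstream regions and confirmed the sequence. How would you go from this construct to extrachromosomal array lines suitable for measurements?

First find out what the published reporter contained. If the same flanks alone gave your pattern, proceed as you are. If it included the entire genomic gene, your design may have removed regulatory elements in the introns. The glb-12 flanks, for instance, give somatic gonad expression only when native introns accompany them, and synthetic introns are no substitute.

You can restore introns without rebuilding the construct. Amplify all of them from genomic DNA as short products, letting close neighbors share one. Co-inject each purified product at 2–6 ng/µL with the sensor at 50 ng/µL and a marker. They are thought to end up near the promoter as the array assembles.

Support for this approach comes from one gene and linear constructs, so verify it for yours. Image ten or more animals across several lines, and compare the target tissue with that of a full genomic reporter and of lines given no fragments. Fluorescence elsewhere does not count, and mosaic animals without clear target expression should be excluded. Should a circular plasmid express poorly, switch to a linear cassette or build the introns in.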